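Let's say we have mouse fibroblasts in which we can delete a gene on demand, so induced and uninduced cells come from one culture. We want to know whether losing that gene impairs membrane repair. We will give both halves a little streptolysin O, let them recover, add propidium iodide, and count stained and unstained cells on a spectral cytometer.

However good your instrument is, cutting between the peaks puts slightly stained cells in the repaired pile, even when the entire dim peak has moved. My bet is that those cells haven't fully sealed. And a little toxin can miss a real difference, so use three or four doses and a blank without any.

Different labs get different answers here, so see for yourself. Score each file between the peaks, then at the blank's upper edge. If shifted cells are slipping through, that edge would be my first try. Switch to it when it shows you the same hidden gap on repeated runs.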